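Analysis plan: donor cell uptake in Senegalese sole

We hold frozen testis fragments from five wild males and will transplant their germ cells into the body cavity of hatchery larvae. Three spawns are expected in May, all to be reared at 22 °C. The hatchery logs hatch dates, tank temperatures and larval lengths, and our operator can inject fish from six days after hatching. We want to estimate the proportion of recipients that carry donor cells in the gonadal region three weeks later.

Recipient stage will be fixed first, because a poor choice can cost more than half the positives. We will inject at the onset of metamorphosis, about 10 days after hatching and 5.2 mm at 22 °C. Six-day larvae are attractive for their immature immunity, but roughly a quarter of recipients can be expected to incorporate cells at onset, against a tenth or fewer earlier or later. The gonad may be receptive only briefly, although the mechanism is unproven.

1. We will book day 10 for each spawn. If tanks run cool, we will reschedule from hatchery records or, failing those, from the untested approximation days ≈ 220 / temperature in °C.
2. We will stage larvae daily as that date approaches and select those near 5.2 mm that are just starting to transform. Early eye migration is acceptable, but fully settled fish will be excluded.
3. We will thaw the fragments, frozen in L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose, then dissociate them and label the cells with PKH26.
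4. Larvae will be anaesthetised for one minute in 75 mg/L MS-222 in seawater. Each will receive about 13 nL intraperitoneally through a ground needle with a 40–60 µm opening.
5. Recipients will be reared in replicate batches at about 20 °C, beside uninjected siblings of the same age.
6. At three weeks, incorporation will be calculated as larvae with labelled cells in the gonadal region divided by larvae examined. Survival will be reported separately, with the siblings showing background mortality and autofluorescence.

Numbers will follow larvae injected = positives wanted / (survival × 0.27). Twenty positives at an assumed survival of 0.75 require 99 larvae, so we will inject 125 for safety.

The evidence for this timing is limited, and the true optimum may fall slightly to either side. We will not treat fluorescence as proof of future donor gametes.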